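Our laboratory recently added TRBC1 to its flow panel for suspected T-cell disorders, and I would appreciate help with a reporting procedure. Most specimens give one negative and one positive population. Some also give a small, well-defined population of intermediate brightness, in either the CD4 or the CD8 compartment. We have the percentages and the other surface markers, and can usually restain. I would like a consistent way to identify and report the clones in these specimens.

Reporting each of those intermediate populations as a clone would mislabel patients whose T cells are polyclonal. Spurious dim subsets are common enough with TRBC1 alone that you should expect them routinely, including in benign specimens. The most valuable change is to add TRBC2 to the same tube.

Begin each analysis by excluding γδ cells, for which the test is uninformative. Define the suspect population from CD2, CD3, CD4, CD5, CD7, CD8 and CD26. Keep TRBC1 out of that decision, or you will merely rediscover the uniformity you selected.

Acquire no fewer than 200 events in the gate and view TRBC1 against TRBC2. Divide the number positive for TRBC2 by the number positive for TRBC1. Restriction is a result above 5.7 or below 0.18. Background T cells should resolve into two populations, with ratios of roughly 1.3 for CD4+ and 1.8 for CD8+ cells. Run local controls before adopting the thresholds, as they may not transfer exactly.

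Add cytoplasmic staining whenever surface CD3 or TRBC is dim or undetectable, and report cells lacking both isoforms as showing aberrant loss. Remember that thymocytes and lymphoblasts with low CD3 naturally have low TRBC.

For specimens tested with TRBC1 only, leave dim events out of the positive and negative categories. Use this comment: "X% of lymphocytes stain dimly for TRBC1. This may reflect a staining artefact and is indeterminate for clonality. Dual TRBC1/TRBC2 staining is advised." The artefact's cause is unsettled and a clone could still be present, so offer Vβ or TCR gene rearrangement analysis where clinically justified. A single peak across a distinct, independently gated population may suggest clonality, but that is a qualitative opinion, and a dim peak does not reveal the isoform.

Finally, allow "T-cell clone of uncertain significance" only after restriction is shown. Such clones tend to be small and CD8+, but separating them from neoplasia also requires the phenotype and clinical history.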